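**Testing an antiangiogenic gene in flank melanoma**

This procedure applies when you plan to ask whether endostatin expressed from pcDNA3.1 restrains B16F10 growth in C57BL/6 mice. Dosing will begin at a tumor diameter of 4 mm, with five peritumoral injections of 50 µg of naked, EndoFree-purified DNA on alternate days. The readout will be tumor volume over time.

1. Prepare empty pcDNA3.1 exactly like the construct. Kit-only empty vector slows these tumors even when endotoxin reads under 0.1 EU/ml, so passing that assay does not show inertness.
2. Extract both plasmids three times with Triton X-114, keeping the upper phase, then precipitate them. Empty vector prepared this way barely affects growth.
3. Include PBS to reveal background slowing. If a kit-only batch shows any, repurify all plasmids before attributing it to CpG motifs.
4. Judge endostatin against the matched empty vector, because a construct can beat PBS without its insert contributing.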